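Does treating samples identically guarantee that you keep the same share of each? Researchers measuring amyloid in mouse brains have reason to doubt it. A very fast spin strips much more signal from some extracts than from others, probably because loosely built plaques break into fragments that it removes. What a routine step takes depends on the physical state of the material, so a procedure that suits one sample may deplete the next.

That matters well beyond neuroscience.

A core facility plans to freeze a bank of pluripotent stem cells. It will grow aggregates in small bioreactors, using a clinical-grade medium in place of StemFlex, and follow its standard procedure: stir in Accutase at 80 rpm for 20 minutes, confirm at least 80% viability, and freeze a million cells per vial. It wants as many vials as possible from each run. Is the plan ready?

An old collection step is about to meet altered material. The medium may change the cells' toughness, much as plaque structure seems to change what a spin removes. But cells torn apart by stirring leave no countable pellet, and the viability test never sees them. The facility could fill half the possible vials and record a success.

Indeed, after a change of medium, this kind of harvest can lose 30–70% of the cells and still clear that viability threshold. Sensitivity to shear is the suspected reason, since equally long digestion without stirring recovers far more.

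The plan needs a rehearsal, with an expendable vessel alongside a StemFlex control. From each, take 3 mL while the aggregates are suspended, pellet them, and digest for 20 minutes in 1 mL warm Accutase with occasional flicks. Scale the count to the remaining culture volume and express the stirred harvest as a percentage of it. Commit the bank only when that recovery matches the range for StemFlex.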